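When does more stain fail to mean more of the thing I care about? I've been reading about cultured retina, where axon regrowth is scored as the area stained for βIII-tubulin. After loss of blood supply, more glial support cells crawl out, and some carry that protein too. The area then overstates regeneration. What generalises is that an experiment can change the abundance of a second cell type hiding under the same label.

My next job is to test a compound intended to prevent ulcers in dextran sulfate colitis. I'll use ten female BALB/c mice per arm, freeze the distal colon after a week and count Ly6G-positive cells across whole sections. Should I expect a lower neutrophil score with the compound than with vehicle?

I too would be trusting one label while altering the tissue's composition, so a shift in any other labelled population would pass for a shift in mine. Ly6G is my tubulin, and colonocytes are my glia. In distal colon they express it strongly, as RNA and protein, with no inflammation needed; proximal epithelium has little or none. Ulcers remove them. A compound that saves the lining could therefore raise my score and look inflammatory.

Subtracting a healthy baseline won't work, since the amount of epithelium will vary. I'll stain for neutrophil elastase, E-cadherin and DAPI at a fixed distance from the anus, and count elastase-positive cells lacking E-cadherin. Neutrophils within the epithelium I'll score by hand, then divide each mouse's total by the length of muscularis mucosae examined.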